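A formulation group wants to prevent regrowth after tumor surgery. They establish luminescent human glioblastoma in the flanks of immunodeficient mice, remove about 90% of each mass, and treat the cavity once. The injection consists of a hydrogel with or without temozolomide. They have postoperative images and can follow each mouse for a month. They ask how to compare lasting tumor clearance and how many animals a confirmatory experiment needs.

Start with the ways a mouse can become tumor-free. Let b be the probability that surgery and the control injection suffice, and let e be the probability that the active ingredient clears a tumor that would otherwise persist. Control remission is p₂ = b, and treated remission is p₁ = b + (1−b)e. The observable difference is (1−b)e.

That difference collapses when b approaches one. This can happen in the same surgical model when unexpanded human T cells are injected locally, because even cells without a CAR can clear most remnants. Such experiments need tumor burden during days 2–8 as their primary endpoint. These injections, however, contain only gel and drug. With no donor T cells present, control remnants should regrow, b should be small, and the ordinary remission comparison is appropriate.

Each mouse contributes a yes or no, so an observed proportion has variance p(1−p)/n. Variances add across independent arms. For 80% power at two-sided 5% significance, the true difference must be about 1.96 + 0.84 standard errors. Squaring and rearranging gives

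n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)².

1. Choose the smallest worthwhile benefit. Planning for 60% remission against 10% gives 7.85 × 0.33/0.25, or 11 mice per arm after rounding up.
2. Check power for the exact test, since the approximation is optimistic in small groups, and add animals for surgical losses.
3. Set an acceptable range of postoperative signal, then randomize eligible mice to loaded or blank gel.
4. Define remission beforehand as no palpable mass and background luminescence at one month. Count euthanasia for progression as failure.
5. Score the animals without knowing their treatment.
6. Compare the proportions with Fisher's exact test, and report their difference with a 95% confidence interval.

The result directly answers the group's question about clearance at one month.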